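When you stretch a cell monolayer to test whether load on adherens junctions controls proliferation, the junctional effect can be masked. In confluent A431 carcinoma cells on collagen-coated silicone, sustained stretch causes no clear change in EdU incorporation. With a focal adhesion kinase (FAK) inhibitor present, stretch lowers incorporation. Comparing only untreated stretched and static cultures would suggest that junctional load does nothing.

Stretch also activates FAK, which promotes growth and probably offsets the junctional effect. The drop in proliferation depends on adherens junctions, and α-catenin knockdown removes it.

Results differ between labs, so check this in your own cells. The inhibitor is the likely reason that treated and untreated cultures respond differently, though not an established one, and running both side by side will settle it.

1. Prepare matched static and stretched chambers with vehicle and with inhibitor.
2. Give the inhibitor groups 10 µM PF-573228 for two hours before stretch and throughout, including their static chambers.
3. Hold 20% uniaxial stretch for six hours, then for two more with 10 µM EdU.
4. Check that stretch raises FAK Tyr925 phosphorylation and that the inhibitor blocks the rise.
5. Test junction dependence by comparing α-catenin and control knockdowns, static and stretched, under the same inhibition. Partial knockdown can leave residual junctions, so a drop that survives it does not rule them out.

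Divide each stretched EdU-positive fraction by its matched static fraction. A blocked FAK rise, together with a lower ratio under inhibitor than vehicle, fits masking, though the drop may not be the full junctional effect. Similar ratios despite FAK blockade mean that the inhibitor reveals nothing extra. Detachment or near-zero static incorporation makes the test inconclusive. The drug could also create a drop by making cells sensitive to stretch, so confirm with a second way of blocking FAK.

Don't assume that the masking carries over to other carcinoma lines, normal epithelia, other coatings, or cyclic or smaller strains. In MDCK epithelial cells, junctional load can either promote or inhibit proliferation.

The plain comparison of stretched and static cultures is still right when you want the net effect of stretch. When you want the junctions' contribution, include FAK-inhibited pairs from the start, and test junction dependence under that inhibition before concluding that junctions have no effect.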